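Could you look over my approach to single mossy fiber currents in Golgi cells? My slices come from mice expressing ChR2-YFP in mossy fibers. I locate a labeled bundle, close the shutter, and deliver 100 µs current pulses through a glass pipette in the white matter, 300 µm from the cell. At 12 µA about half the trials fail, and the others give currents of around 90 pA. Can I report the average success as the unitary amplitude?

Responses like yours arise when a current pulse brings an axon to threshold on some trials. Each spike then travels, fully formed, into a resting terminal, so release does not depend on how narrowly threshold was crossed.

Threshold responses can mislead when brief light pulses drive ChR2 in the terminal itself. Slow depolarization may then produce late, jittery, miniature-sized events, and amplitude should be taken from the plateau of a light recruitment curve. Findings on that effect are mixed, so check for it if you ever switch to light. Your stimulus comes from a pipette in the white matter with the shutter closed, so that cause is absent.

Go ahead with ordinary minimal stimulation. Collect about 100 trials at your present setting while monitoring series resistance. Separate successes from failures against baseline noise, and confirm a short, consistent latency. Raise the current slightly to check that success amplitude stays steady, since a jump would suggest a second axon. Then average the successes and report that as the putative single-fiber amplitude, with the failure rate alongside.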